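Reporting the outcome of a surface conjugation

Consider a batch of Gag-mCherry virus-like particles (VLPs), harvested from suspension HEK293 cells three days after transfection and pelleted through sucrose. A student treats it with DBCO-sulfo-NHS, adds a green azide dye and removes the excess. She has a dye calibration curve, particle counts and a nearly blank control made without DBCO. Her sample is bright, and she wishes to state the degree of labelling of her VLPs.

Dividing dye by particle number averages over VLPs and the extracellular vesicles (EVs) that sediment with them. Although both bud from the same cells, the less numerous EVs can capture almost all the dye, leaving only a few percent of VLPs visibly labelled. Differences in membrane proteins are a likely but unproven cause.

First ask whether EVs alone explain the signal. Obtain their fraction, f = 1 − VLPs/total, from fluorescence and scattering counts. Calculate the control-subtracted mean dyes per particle, M. Then measure dyes per vesicle, E, in mock-transfected material with matching culture history, EV concentration and reaction conditions. Provided these vesicles are representative,

dyes per VLP = (M − fE)/(1 − f).

Propagate the replicate errors. When fE matches M, the bulk signal gives no evidence of VLP labelling.

Confirm by two-colour imaging, reporting the fraction of Gag spots with a dye peak within about 200 nm. Compare brightness too, as faint labelling can escape detection. The imbalance is documented for just one production system, so measure it in yours.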